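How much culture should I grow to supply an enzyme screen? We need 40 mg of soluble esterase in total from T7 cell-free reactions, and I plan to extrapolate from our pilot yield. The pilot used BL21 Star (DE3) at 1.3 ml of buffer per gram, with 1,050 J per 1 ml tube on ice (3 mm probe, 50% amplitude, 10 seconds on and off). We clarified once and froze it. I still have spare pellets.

Remeasure the yield before scaling, or you will probably grow more than you need. Your 1,050 J/ml is about double the optimum for that setup. Direct freezing suits BL21 Star near 540 J/ml, but your dose costs activity that a warm incubation, called run-off, helps recover.

Sonicate spare cells at both doses, add DTT to 3 mM, and clarify at 12,000 × g for 10 minutes at 4°C. Flash-freeze half of each supernatant. Hold the other halves at 37°C for an hour, respin and freeze. Measure soluble esterase from all four in triplicate after 20 hours at 30°C.

Expect run-off to help at 1,050 J/ml, although 540 J/ml without it will probably win. The gain is too poorly established to apply a standard correction to your pilot.

Confirm the winner with a fresh preparation. Then divide 40 mg by its yield in mg/ml to get the reaction volume. Multiply by the fraction of each reaction that is extract, and divide by the milliliters of finished extract you obtain per liter of culture.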